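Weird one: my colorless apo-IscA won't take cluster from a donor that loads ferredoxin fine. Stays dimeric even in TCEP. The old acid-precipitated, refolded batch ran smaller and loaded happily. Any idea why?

I suspect your IscA has zinc bridging the cluster-binding cysteines of two subunits. Zinc is colorless, survives TCEP, and would have been removed by the old acid precipitation.

- To check, measure zinc by ICP-MS or a PAR assay on denatured, thiol-blocked protein, with a buffer blank. Even 0.5 per monomer could block every site.
- To strip it, incubate anaerobically overnight with 10 mM EDTA and 5 mM DTT at pH 8. Gel filter into Chelex-treated buffer, since leftover EDTA interferes with transfer.
- To confirm, look for later elution at matched concentration and restored loading, both reversed by adding zinc back.

If EDTA fails, try 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature, or return to acid precipitation and refolding, since thiolate-bound zinc can be stubborn. Judge success by loading, because metal-free IscA can also dimerize.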